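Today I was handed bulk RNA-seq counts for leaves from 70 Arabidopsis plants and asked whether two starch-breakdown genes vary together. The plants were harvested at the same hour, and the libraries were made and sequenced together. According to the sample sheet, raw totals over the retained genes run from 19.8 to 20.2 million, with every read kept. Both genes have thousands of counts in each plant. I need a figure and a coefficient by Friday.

Those totals differ by only about 2%, without any downsampling. I would worry if library sizes varied substantially, because genes whose counts are not proportional to library size keep trends after scaling, and those trends can manufacture or disguise co-expression. Here there is practically no spread in library size for either gene to follow, so correcting each gene for it would gain nothing.

I'll normalize with TMM as usual, take logs, inspect the scatter plot for outliers, and report the Spearman correlation with its confidence interval.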